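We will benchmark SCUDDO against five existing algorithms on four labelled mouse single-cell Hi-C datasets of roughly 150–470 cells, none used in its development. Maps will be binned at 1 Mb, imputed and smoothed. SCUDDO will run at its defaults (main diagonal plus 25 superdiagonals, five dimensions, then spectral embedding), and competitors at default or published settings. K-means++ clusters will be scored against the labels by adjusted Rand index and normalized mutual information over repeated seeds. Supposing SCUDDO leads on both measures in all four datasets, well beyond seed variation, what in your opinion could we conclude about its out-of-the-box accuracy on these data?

The design suits the question. The datasets played no part in SCUDDO's development, every method is scored against the same labels, and repeated seeds show whether a lead could be a lucky clustering run. Adjusted Rand index and normalized mutual information measure agreement in different ways, so leading on both makes a quirk of one metric unlikely.

One might wonder whether 25 superdiagonals and five dimensions are a fortunate choice, with the advantage vanishing at other values. That would undermine the comparison if the values had been picked by looking at scores on these four datasets. Here they are defaults fixed beforehand, and the competitors likewise run without tuning. Out-of-the-box accuracy means accuracy at exactly those settings, so performance at other values cannot change it. A lead repeated across four independent datasets is also hard to attribute to luck.

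You could conclude that, out of the box and with this preprocessing, SCUDDO recovers the annotated cell groups more accurately than all five competing algorithms on these four mouse datasets.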